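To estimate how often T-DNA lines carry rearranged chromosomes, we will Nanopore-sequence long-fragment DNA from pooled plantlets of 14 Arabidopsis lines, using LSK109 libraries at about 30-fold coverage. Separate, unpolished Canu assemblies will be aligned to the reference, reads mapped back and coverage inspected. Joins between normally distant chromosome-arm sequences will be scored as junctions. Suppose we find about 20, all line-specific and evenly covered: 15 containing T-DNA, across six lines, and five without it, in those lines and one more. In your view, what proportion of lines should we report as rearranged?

Nanopore sequencing reads individual long molecules, and LSK109 preparation attaches adapters by ligation without PCR. Unrelated fragments are occasionally ligated together, or two molecules are recorded as one read, but each such chimera is a one-off with its own breakpoint. Canu builds contigs from overlaps among many reads and trims unsupported joins. At about 30-fold coverage, a real junction fixed in a line should be crossed by many independent molecules.

The five junctions lacking T-DNA deserve a moment's thought, because they have no inserted sequence to vouch for them, and they alone bring in the seventh line. To be false, they would need either the same chimera to arise repeatedly or the assembler to join the wrong sequences. The first is implausible, and the second usually leaves a coverage drop or a pile-up at a collapsed repeat. These junctions are evenly covered and lie in chromosome arms. They are also line-specific, whereas reference errors or troublesome shared repeats would tend to recur across assemblies. Lack of polishing affects base accuracy, with little bearing on joins of this scale. Breaks can also be repaired without capturing T-DNA, so there is good reason to count all five.

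Report seven of 14 lines, or 50%, as rearranged, with six having junctions that contain T-DNA. Given the sample size, the 95% confidence interval is roughly 23% to 77%.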